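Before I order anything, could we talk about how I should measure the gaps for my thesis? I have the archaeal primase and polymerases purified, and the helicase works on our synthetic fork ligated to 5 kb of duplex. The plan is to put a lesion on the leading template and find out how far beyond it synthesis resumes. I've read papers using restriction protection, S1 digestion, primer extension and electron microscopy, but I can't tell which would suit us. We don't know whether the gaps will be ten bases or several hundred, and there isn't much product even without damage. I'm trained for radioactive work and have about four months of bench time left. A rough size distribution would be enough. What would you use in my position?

I'd radiolabel the products, cut at a known site beyond the lesion, and size the restarted strands on denaturing gels. The cut gives them a common 3' end, so their lengths tell you where they began. If the site is 800 bases beyond the lesion, a 650-base fragment means a gap of about 150. This needs little handling and gives you a distribution directly.

Put the lesion about 1 kb into the duplex, with unique sites roughly 200 and 800 bases beyond it. Label with alpha-32P dATP, lowering cold dATP to around 10 to 20 µM if the forks tolerate it. Deproteinise, precipitate and digest, then run the far cut on 1.5% alkaline agarose and the near cut on 6% urea polyacrylamide, which resolves short gaps. Divide intensity by fragment length, because longer strands carry more label. Alkali removes RNA primers, slightly enlarging the apparent gap.

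Include undamaged, uncut and no-primase reactions. Your main background will be Okazaki fragments, which also depend on primase, so look for products that need both the lesion and the cut. If those are obscured, blot an unlabelled reaction and use a probe specific for the nascent leading strand, next to the cut site.

Primer extension is the better follow-up if restarts cluster close to the lesion, since it maps 5' ends precisely and repeated cycling boosts weak signal. Restriction protection is a useful check that the region really is single-stranded, but only reports on the sites you provide. If you want that option, stagger three different sites from about 20 to 85 bases beyond the lesion, because lagging-strand daughters can also resist a very close cut. Those distances may not suit archaeal proteins, and farther cuts lose short gaps, so use the shortest window that clears Okazaki fragments from the resistant DNA. S1 shows that gaps exist but sizes them poorly, and electron microscopy would miss the smallest and could swallow your four months.

Before ordering the lesion oligo, test the digests on undamaged reactions. Also make a mock restart product with a known 5' end and dilute it to find your detection limit. Restart may be only a small fraction of your product, so if the undamaged signal is barely visible overnight, spend two or three weeks improving yield first.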